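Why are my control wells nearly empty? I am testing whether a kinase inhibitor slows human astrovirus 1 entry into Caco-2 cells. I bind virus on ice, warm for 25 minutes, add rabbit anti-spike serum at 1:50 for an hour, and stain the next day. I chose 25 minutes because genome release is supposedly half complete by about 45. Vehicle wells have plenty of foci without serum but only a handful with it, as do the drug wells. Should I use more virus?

Your interval comes from genome release, but you stop entry with serum. Although uptake precedes uncoating, astrovirus 1 can take much longer to escape antibody than to release its genome. Expect half-escape at roughly two hours with polyclonal serum, or one with a monoclonal. The reason is unsettled, but at 25 minutes your controls leave little for a drug to reduce.

Keep the inoculum and calibrate the interval:

1. Fix the serum dilution, exposure time and temperature.
2. Warm vehicle-only wells for 0, 30, 60, 120, 180 and 240 minutes before adding serum, continuing if counts still rise. Time zero should give almost no foci. Otherwise, suspect weak neutralization or premature warming.
3. Divide foci with serum by foci without it, and interpolate the time giving 0.5.
4. Test the inhibitor there, normalizing each treatment to its own no-serum wells. Slower entry lowers the fraction.

If you cannot calibrate, use two hours as a starting estimate. Do not carry that to other viruses, since human metapneumovirus can pass half-escape within ten minutes.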